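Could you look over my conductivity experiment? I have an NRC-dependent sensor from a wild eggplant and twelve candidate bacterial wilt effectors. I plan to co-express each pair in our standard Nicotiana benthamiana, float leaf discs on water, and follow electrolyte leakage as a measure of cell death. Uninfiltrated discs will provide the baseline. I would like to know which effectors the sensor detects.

First measure leakage with the sensor alone in wild-type and nrc2/3/4 discs. A foreign sensor can trigger the resident NRC helpers, raising every curve regardless of effector, and reducing promoter strength may not prevent it. If only wild type leaks, switch to the knockout. Find a wild eggplant NRC that keeps conductivity at empty-vector levels with your sensor but supports leakage with a known compatible pair. Then co-deliver that helper, your sensor and each effector, and compare every curve with sensor plus helper alone.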